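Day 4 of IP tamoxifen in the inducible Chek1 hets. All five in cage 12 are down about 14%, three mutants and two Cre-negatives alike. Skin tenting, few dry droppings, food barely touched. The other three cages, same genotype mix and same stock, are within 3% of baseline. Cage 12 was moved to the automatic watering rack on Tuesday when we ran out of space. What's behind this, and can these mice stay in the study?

This is almost certainly dehydration from the rack move. Either the valve isn't delivering or mice raised on bottles haven't learned to use it, and thirsty mice stop eating. Sick Cre-negatives argue against Chek1 loss, and three healthy cages clear the stock.

Pause their tamoxifen and call the vet now. Give each mouse 0.5 to 1 mL of warmed saline subcutaneously, repeating later today as advised. Provide a bottle, gel and wet mash on the floor, and warm half the cage. Then check that the cage was fully docked and press the valve. No flow means a supply fault, while good flow suggests they weren't using it. Check any other cages that moved too.

Weigh them twice daily against your protocol's limit, often 15 or 20%, because you have little margin. They should be brighter within hours and regain much of the weight in 24 to 48 hours, which confirms the diagnosis. Euthanise any that reach the limit or become cold or unresponsive. If one hasn't improved by tomorrow, or has a swollen or painful belly, I'd cull it and look for injection peritonitis or kidney injury.

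They can probably stay if they recover promptly and the vet agrees. I'd give the remaining doses once they have been eating and within about 5% of baseline for two days, then time their endpoints from the last dose and confirm recombination in each. Record the deviation and decide now to analyse with and without cage 12. If your readout falls in the next week or two, or concerns kidney function or gut or marrow proliferation soon after induction, replace them, since dehydration and fasting disturb all of these.

Keep every study cage on bottles from here on. For future moves, leave a bottle on while the mice learn, tap the valve so that a drop hangs from it, and weigh daily for three days after the bottle comes off.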